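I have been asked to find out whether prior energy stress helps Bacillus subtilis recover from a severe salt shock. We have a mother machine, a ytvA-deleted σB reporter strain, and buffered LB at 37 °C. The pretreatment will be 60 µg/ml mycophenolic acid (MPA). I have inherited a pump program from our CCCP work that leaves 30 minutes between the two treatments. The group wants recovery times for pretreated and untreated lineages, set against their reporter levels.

Before I compare recovery, I need the cells to be induced when the salt reaches them. The inherited gap makes sense for 40 µM CCCP, which gives half-maximal signal in about 20 minutes and then fades. MPA takes about 190 minutes to get halfway, probably because it works indirectly by draining guanine nucleotides. At 30 minutes I would be shocking nearly unprimed cells and might wrongly conclude that priming does nothing. Even three hours is too short. Fortunately, the MPA response stays high, so I can err late.

First I will time the tubing with dye. After loading stationary-phase cells, I will allow 10–12 hours for uniform exponential growth and record baselines.

Next comes the essential step, an MPA-only pilot with frames every 10 minutes for at least 10 hours. I will calculate (mean signal − baseline)/(maximum − baseline) and find where it stays above about 0.9. I am pencilling in 6–8 hours, but that is extrapolated from a half-time in one setup, so my own curve will decide.

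Each pump switch is the desired arrival time minus the delay. If the delay is 40 minutes and I want MPA at 0 and salt at +450, I switch at −40 and +410. I then average the six frames from +390 to +440 for each lineage and subtract its baseline, checking that the mean is flat across them.

Dying cells and crowded channels can produce false peaks, so I will compare averages with and without them. Any exclusions must rest on frames taken before the salt, or I would be selecting on the outcome.

Hours of nucleotide depletion could change recovery without σB, so I will record elongation and put DMSO and ΔrsbP lanes through the same schedule. Then I can compare recovery times between treatments and plot them against the plateau scores.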